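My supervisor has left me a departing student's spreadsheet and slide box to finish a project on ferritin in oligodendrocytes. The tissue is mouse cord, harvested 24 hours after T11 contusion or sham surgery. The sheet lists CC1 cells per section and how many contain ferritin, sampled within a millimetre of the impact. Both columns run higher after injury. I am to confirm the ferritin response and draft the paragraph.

Extra CC1 cells after only one day make me pause. Neurons in grey matter beside a contusion can become CC1-positive that quickly. If they contain ferritin, both columns could rise without any oligodendrocyte changing. The sham slides cannot vouch for the marker, as their neurons would remain unlabelled.

First I will go back to the slides and divide the totals into grey and white matter at comparable positions. I can use CC1 for the white matter counts, but they cannot settle who is positive in the grey.

For that I need neighbouring sections carrying CC1, ferritin, NeuN and SOX10. This behaviour of CC1 is poorly characterised, so I will tally its overlap with NeuN in each group, watching for large, pale-nucleated cells whose NeuN may have faded. The deciding number is each animal's ferritin rate among cells with both CC1 and a SOX10 nucleus.

If that rises, the oligodendrocyte claim stands. If no tissue remains, my paragraph will leave the grey matter cells' identity open and state that they could be neurons.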